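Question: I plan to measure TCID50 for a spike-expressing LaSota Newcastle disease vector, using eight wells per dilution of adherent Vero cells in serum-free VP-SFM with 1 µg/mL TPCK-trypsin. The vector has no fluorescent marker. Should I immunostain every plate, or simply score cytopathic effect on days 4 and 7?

Best answer: Scoring by eye counts infection through one of its consequences, and indirect counts run low when the consequence doesn't follow. For that to hurt you, infected wells would have to look nearly normal. This can happen on HEK293, where a spike vector may round only scattered cells although a GFP vector reads well, and DF-1 may show nothing.

Your cells and medium, however, are the combination in which this kind of construct produces recognisable damage by day 4. Go ahead and score by eye. Count wells with aggregates of rounded cells or a disrupted monolayer, judged against your usual trypsin-matched mocks, and calculate the titer normally.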